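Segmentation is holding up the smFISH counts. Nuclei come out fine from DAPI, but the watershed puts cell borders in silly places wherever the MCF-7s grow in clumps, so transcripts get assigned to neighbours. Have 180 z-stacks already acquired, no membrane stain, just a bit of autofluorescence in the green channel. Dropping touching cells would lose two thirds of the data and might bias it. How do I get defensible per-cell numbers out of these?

I'd keep the clumps, redraw the borders with Cellpose, and then show that the result survives the remaining uncertainty. Watershed needs an intensity boundary, which touching MCF-7s often lack.

Give Cellpose two channels, with DAPI as the nucleus and the green autofluorescence as cytoplasm. Average a few central, in-focus planes to reduce noise. Also try the smFISH background with the spots removed by a median filter, as it often outlines cells better. Start with the cyto3 model and a measured cell diameter, correct 10 to 20 representative fields by hand, and fine-tune on those. Require one nucleus per mask, apart from clearly binucleate cells. Detect spots in 3D and assign them to the 2D masks, which is fine for a monolayer. Where nuclei are piled up, exclude the region by a fixed rule and report how much was lost.

If the images contain no visible borders, no model can recover them. In that case, expand the nuclear masks until they meet, limited by the clump outline and a radius taken from your isolated cells. This is approximate, but transparent and reproducible.

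To validate either method, have two people outline about 100 clumped cells in fields not used for training, blind to condition. Compare the counts per cell, using the disagreement between people as your benchmark. Then move shared borders by about 1 µm each way, recount, and check that the conclusion holds. Report isolated and clumped cells separately too, bearing in mind that they may really differ.

How much this matters depends on your claim. Misassignment barely affects the mean, but it blurs differences between neighbours and can make negative cells look positive. For mean expression, total spots divided by nuclei per clump is a solid fallback that needs no internal borders. For variability or the fraction of positive cells, check against isolated cells and nuclear counts. On the next run, add E-cadherin staining or fluorescent WGA, applying WGA before permeabilisation.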